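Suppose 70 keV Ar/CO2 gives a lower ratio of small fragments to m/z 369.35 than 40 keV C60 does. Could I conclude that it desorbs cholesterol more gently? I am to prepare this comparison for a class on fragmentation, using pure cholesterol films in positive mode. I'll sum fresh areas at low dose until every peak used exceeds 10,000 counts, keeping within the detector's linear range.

Saturation could distort a ratio, but I'll be staying in the linear range.

This resembles ranking probes by gentleness and expecting brightness to follow. That can fail because counts also depend on ejection and ionisation. In dried brain at fixed dose, C60 gives more positive m/z 369 than Ar/CO2, perhaps by sputtering more, and grey matter is best tried first with water clusters.

For that mistake to arise, though, my conclusion would have to concern counts per dose. It concerns only proportions within a spectrum. Overall yield cancels from the ratio, and a weaker beam merely needs more areas to reach my count target. So I can conclude that Ar/CO2 gives less fragmentation on these films. I'll collect the spectra as planned, divide the same fragment peaks by m/z 369.35 in each, and present the lower ratio as gentler desorption.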